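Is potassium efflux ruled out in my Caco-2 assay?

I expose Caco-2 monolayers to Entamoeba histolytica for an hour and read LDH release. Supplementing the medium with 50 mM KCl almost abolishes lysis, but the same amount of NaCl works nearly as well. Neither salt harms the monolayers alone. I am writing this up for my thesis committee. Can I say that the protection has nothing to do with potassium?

Most people would test KCl against NaCl at that dose and call a tie nonspecific. However, both can approach maximal protection at 50 mM, concealing a severalfold potency difference. Switching to choline chloride won't fix this, because it can protect too. Dilute all three twofold from 50 down to roughly 1.5 mM, set killing without supplement to 100%, and estimate the concentrations giving half-maximal inhibition. Selectivity shows as a reliably lower value for KCl than for either control. Confirm it with potassium sulfate, which should be similarly potent per potassium ion.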